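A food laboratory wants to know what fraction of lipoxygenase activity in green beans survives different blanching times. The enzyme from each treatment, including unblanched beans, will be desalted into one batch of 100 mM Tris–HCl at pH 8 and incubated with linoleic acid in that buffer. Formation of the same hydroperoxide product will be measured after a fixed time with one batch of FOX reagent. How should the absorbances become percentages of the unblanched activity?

Within the linear range, a reading is A = b + kc, where b is the blank, c is the hydroperoxide formed and k is the response slope. For equal amounts of extract and equal times during steady product formation, activity is proportional to c.

Dividing a blanched sample, 1, by the unblanched reference, 0, gives:

(A₁ − b₁) / (A₀ − b₀) = (k₁ / k₀) × (c₁ / c₀).

The signal ratio therefore equals the activity ratio when the slopes are equal. They can differ when samples span buffers or pH values, even with abundant acid. For cumene hydroperoxide and 440 mM perchloric acid, k in 100 mM Tris–HCl is about twice as large at pH 10 as at pH 8.

Here, every reaction has the same buffer batch, pH, product and reagent. Thus k₁ = k₀, and the slope cancels:

Remaining activity (%) = 100 × (A₁ − b₁) / (A₀ − b₀).

No standard curve is needed. Keep the readings in the linear range, subtract the blanks, and report each treatment as a percentage of the unblanched signal.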